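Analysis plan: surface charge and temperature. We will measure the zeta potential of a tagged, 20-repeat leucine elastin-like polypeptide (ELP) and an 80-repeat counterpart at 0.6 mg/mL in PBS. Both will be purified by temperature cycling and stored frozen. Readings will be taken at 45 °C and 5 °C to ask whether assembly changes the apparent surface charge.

Zeta potential is calculated from the motion of whatever scatters light, so a few large particles can dominate it. After heating and a brief return to 5 °C, an 80-repeat leucine ELP redissolves, whereas at least one tagged 20-repeat construct remains precipitated at this concentration. Labelling every cold reading "dissolved" could thus mean comparing aggregates with aggregates. Because findings vary among laboratories, we will establish the state of our own samples.

1. During purification, we will minimize the short ELP's time above its transition, including time at room temperature, and bath sonicate on ice before the cold spin. We will keep that pellet until a gel locates the protein.
2. Thawed short-ELP aliquots will be sonicated on ice for 30 minutes.
3. Cold readings will come first, since heating brings the precipitate back.
4. Each cold reading will be paired with dynamic light scattering at 5 °C, which determines how it is classified.

Only cold samples sized below about 10 nm will enter the comparison of free and assembled chains. We will report the others separately as particles.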